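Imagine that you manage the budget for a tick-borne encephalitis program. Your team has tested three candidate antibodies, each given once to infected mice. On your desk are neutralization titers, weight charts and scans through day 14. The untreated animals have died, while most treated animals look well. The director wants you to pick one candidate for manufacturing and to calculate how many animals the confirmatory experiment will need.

Both decisions rest on lasting survival, which you haven't measured yet. A mouse whose disease is merely postponed also scans clear and outlives controls. Even in immunocompetent animals, virus can return two to three weeks after the injection and kill beyond two months. Use today's count, and you may buy the wrong antibody and underpower the next experiment.

So follow the survivors for months, scanning inoculation site, spine and brain, and finish with quantitative RT-PCR to catch what scans miss. Rank the candidates and calculate group sizes from that final survival.

Meanwhile, measure each half-life. One half raised to the power of days since dosing over half-life gives the fraction left, although virus can surge with plenty remaining. Could titers settle the choice sooner? No, because control can depend on the host. Test that with treated mice lacking adaptive immunity and with equally neutralizing, Fc-disabled antibodies.

Finally, compare candidates within each dosing day. Earlier is usually better, with possible exceptions. Laboratories disagree on these patterns, so verify them with your own virus.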